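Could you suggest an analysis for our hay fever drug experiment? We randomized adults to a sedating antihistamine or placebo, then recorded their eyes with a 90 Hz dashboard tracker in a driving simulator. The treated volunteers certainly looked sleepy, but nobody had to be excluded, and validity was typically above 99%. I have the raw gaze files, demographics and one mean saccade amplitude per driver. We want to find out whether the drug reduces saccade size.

Start by computing each driver's percentage of invalid samples. Sleepy eyelids can interrupt tracking and truncate saccades, which may matter even at 99% validity.

Fit `amplitude ~ treatment + age + sex`, then add `percent_invalid` as a continuous predictor. Do this even if the drug causes the gaps, since randomization does not protect against treatment-induced measurement error. The arms must overlap in loss.

Present both treatment estimates and the loss slope with confidence intervals. If the effect doesn't survive, say it cannot be distinguished from tracking quality. Adjustment may also remove real effects of sedation.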